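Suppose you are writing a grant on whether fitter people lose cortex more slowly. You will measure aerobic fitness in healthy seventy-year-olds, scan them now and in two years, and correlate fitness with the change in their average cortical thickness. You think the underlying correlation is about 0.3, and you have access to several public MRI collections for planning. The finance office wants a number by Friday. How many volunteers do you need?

A power calculator will say about 85, but it assumes you measure each person's thinning perfectly. The correlation you can expect to observe is the true one multiplied by the square root of the reliability of change. So we need that reliability first.

You might hope that averaging the entire cortex makes it high. However, averaging shrinks real differences in thinning by about the same proportion as it shrinks error. Budget for the reliability of an ordinary region, or slightly better.

To get your own figure, run the public scans through a longitudinal pipeline. Find comparable adults with four or more scans spanning over four years. Remove nonlinear age trends, sex and scanner effects, fit each person's slope in percent per year, and call the variance of those slopes S. Leftover noise makes S about a tenth too large, while selective dropout pulls it down. Don't substitute two-year slopes, whose variance is mostly noise.

Next, find people rescanned after days or weeks. Half the variance of their paired percentage differences is E. Repeats within one session can share errors and would flatter your proposal.

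Now square each scan time's distance from the mean time and add them up. That is T, which is 2 for you. Reliability is S/(S + E/T). Repeat with different cohorts supplying S and E, since a measure that looks excellent in one can look ordinary in another. Where people have at least three scans, check E/T against their squared slope standard errors.

Finally, divide 85 by each reliability estimate for an approximate range of sample sizes. If reliability were 0.2, you would need over 400 people. Waiting six years makes T equal 18, raising that reliability to about 0.7 and cutting the requirement to about 125, assuming linear change and independent errors. Ask for the extra years.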